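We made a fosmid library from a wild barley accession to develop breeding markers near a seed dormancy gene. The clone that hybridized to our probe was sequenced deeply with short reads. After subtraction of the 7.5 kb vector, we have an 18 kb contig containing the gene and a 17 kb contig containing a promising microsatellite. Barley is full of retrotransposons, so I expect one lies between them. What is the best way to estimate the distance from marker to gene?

The usual approach is to scaffold across a presumed repeat, but that assumes the clone holds one piece of barley DNA. Ligation can also put two fragments in one circle, with a full vector at each boundary. Short-read assembly collapses these copies, and subtraction conceals them. Your marker could therefore be on another chromosome. Size cannot decide the matter, since 42.5 kb with one backbone and 50 kb with two both fit a lambda head.

Prepare DNA from a restreaked colony and assemble the entire circle from long reads without removing vector. Look for individual reads that pass from unique barley sequence through a whole backbone and into unique sequence again, for every backbone present. Then choose an enzyme cutting only once in the vector and never in the barley DNA. Expect one fragment for a single backbone or two for a pair, summing to the assembled size.

Measure the distance only if reads or a sequenced PCR product connect the contigs without vector between them. Otherwise, this clone gives no grounds for calling the marker linked.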